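If a result needs only a small share of normal activity, you can lose most of that activity and still get the result.

Yeast, for instance, has far more of the carrier Pex7 than it needs to ferry proteins into peroxisomes. A mutation can compromise that transport system while the microscope shows cargo arriving as usual. The delivery problem emerges only when you take the surplus carrier away.

Or take platelets on coated glass. Partly inhibit their myosin motors and they pull much more weakly, yet they keep their shape and their orderly actin. Appearance probably asks much less of myosin than force does.

With those in mind, make a prediction.

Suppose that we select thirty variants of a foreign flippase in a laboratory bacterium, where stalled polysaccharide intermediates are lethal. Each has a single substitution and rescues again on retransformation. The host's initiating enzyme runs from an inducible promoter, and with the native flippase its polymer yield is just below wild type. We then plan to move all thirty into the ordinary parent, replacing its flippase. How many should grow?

All we know is that they cleared one bar, and clearing a bar says nothing about the room to spare. Growth is our arriving cargo, our handsome platelet, and behind it flipping could be poor. If you answered "nearly thirty", you are probably far too hopeful.

The number can't be calculated, but be ready to lose most. Variants that rescue with initiation induced often fail with it under native control. The evidence is narrow, and one untested explanation is that new activities cluster just above the minimum for life. That slight yield difference was measured with an efficient flippase, so don't mistake it for the extra demand on these.

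Find out for all thirty. Give the parent an inducible copy of its own flippase, and keep it on during replacement so that you don't select suppressors. Plate dilutions with and without inducer, alongside native and unmutated foreign controls. Count a success only when growth and polymer persist after that extra copy is deleted.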